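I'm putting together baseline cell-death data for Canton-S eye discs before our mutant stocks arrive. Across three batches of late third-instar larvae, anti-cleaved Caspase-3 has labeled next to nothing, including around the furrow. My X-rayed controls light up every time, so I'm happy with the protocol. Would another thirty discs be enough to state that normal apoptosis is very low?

Spend those discs on a second marker. Caspase-3 can miss ordinary developmental death while passing your X-ray control, and greater numbers won't fix that.

Split siblings between your current antibody and anti-cleaved Dcp-1 at 1:200, adding phalloidin to both. Look for dying progenitors directly in front of the furrow, then report labeled area over total area for the anterior eye field, with imaging and threshold unchanged between discs.

Don't count on a band, because reports conflict and you need to check locally. Should Dcp-1 also stay dark, say "little apoptosis detected with either marker," since undetected death remains possible.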